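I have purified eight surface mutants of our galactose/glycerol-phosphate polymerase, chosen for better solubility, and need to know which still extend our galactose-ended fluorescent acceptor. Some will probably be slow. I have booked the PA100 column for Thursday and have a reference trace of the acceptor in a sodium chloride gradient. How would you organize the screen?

Make high-percentage PAGE your primary screen. Slow mutants produce short chains, in which galactose's earlier shift can cancel glycerol-phosphate's later shift. Five or more repeats could hide under your acceptor peak.

Before Thursday, check that known short products separate from acceptor on a 25% gel. Choose an incubation time using wild type, starting at 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor. Resist adding more enzyme, which can initiate chains without acceptor. Alongside the mutants and wild type, prepare no-enzyme, no-acceptor and single-donor tubes.

Dilute the quenched reactions with an equal volume of 2 M sucrose and run them next to untouched acceptor. Capture fluorescence first, since the subsequent Alcian blue and silver stain may overlook very short chains. Keep mutants giving an acceptor-dependent ladder or smear distinguishable from acceptor and single-transfer bands.

Spend your column booking on ambiguous cases. With only the glycerol-phosphate donor, a later peak confirms one transfer onto your acceptor. To test polymerization, incubate overnight with both donors in hundredfold excess and look for late material.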